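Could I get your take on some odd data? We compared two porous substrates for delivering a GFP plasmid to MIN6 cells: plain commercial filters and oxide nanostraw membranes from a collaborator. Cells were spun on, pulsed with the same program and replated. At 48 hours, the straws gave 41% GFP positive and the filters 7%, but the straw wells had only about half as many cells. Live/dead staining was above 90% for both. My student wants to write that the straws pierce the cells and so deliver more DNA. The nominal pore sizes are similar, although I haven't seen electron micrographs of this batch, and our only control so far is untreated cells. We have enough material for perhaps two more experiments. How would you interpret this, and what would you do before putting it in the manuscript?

The straws probably do deliver better, but these data don't show piercing. Spontaneous penetration is uncommon, and tighter sealing with more effective local electroporation is likelier. You also changed surface along with shape. Freshly spun beta cells can take up little plasmid on plain polycarbonate and far more once it is alumina-coated, probably because they adhere and seal sooner, though this needs checking in MIN6. Pore density or thickness could also contribute.

Allowing for cell number, the advantage is about threefold rather than sixfold. The missing cells may have stayed on the straws, died and washed away, or divided less, none of which live/dead staining at 48 hours captures.

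1. First, get SEM images of offcuts to check straw height, bore and density, and compare the substrates' resistance in buffer. Ask for flat membrane coated with about 12 nm of the straws' oxide.
2. In experiment one, run all three substrates with plasmid and pulse, plasmid without pulse, and pulse alone. Coated versus plain tests surface, while straws versus coated tests geometry. Count cells at harvest, 4 hours and 48 hours, including floaters, and stain the used membranes for stragglers.
3. In experiment two, repeat the key comparison on another day, reporting viable GFP-positive cells per input cell.

Negligible expression without pulsing would argue against piercing alone. Retained cells call for better detachment, and losses with pulse alone for lower voltage. Losses only with plasmid and pulse suggest plasmid toxicity, so try less DNA.

For now, write that "nanostraw membranes gave a higher GFP-positive fraction, with fewer cells at 48 hours." Claiming more DNA would require measuring uptake, and claiming piercing would require direct evidence.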